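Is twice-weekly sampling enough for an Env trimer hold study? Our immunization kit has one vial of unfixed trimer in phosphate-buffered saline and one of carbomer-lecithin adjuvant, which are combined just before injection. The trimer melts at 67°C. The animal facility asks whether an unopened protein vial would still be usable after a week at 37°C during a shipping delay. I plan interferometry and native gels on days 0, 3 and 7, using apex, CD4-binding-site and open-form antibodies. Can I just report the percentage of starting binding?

Yes, your plan fits the question.

Sparse sampling goes wrong when unfixed trimer sits warm in carbomer-lecithin. That adjuvant can abolish detectable apex and CD4-binding-site binding together within three days, even with a thermostable trimer, whereas saponin complexes leave about half after a week. Such a mixture needs sampling within hours. Your adjuvant is in a separate vial, however, and never touches the protein during shipping. In saline, a trimer this stable should keep most of its binding for a week, roughly nine-tenths.

You can therefore proceed as usual.

1. Take vials from one lot at the shipping concentration, with at least two per time point. Measure untreated material for the starting response.
2. Hold the sealed vials at 37°C and withdraw them on days 3 and 7.
3. Dilute every sample identically, to a concentration within the assay's linear range. Keep antibody loading and read time constant, and subtract a buffer reference.
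4. For the apex and CD4-binding-site antibodies separately, calculate retention as 100 × response at time t / untreated starting response.
5. Report the open-form response directly, since its starting value should be too close to zero to make a useful denominator.
6. Run a native gel at each time point and check that the trimer band keeps its position and intensity.
7. Compare day 7 with acceptance limits that you agreed with the facility beforehand.

If both retentions stay high, open-form binding stays low and the band persists, take that at face value: the protein tolerated the delay. Trimers differ, so report your own figure instead of my rough expectation. You have no reason to add hourly samples or cross-link the protein for this purpose. State in the report that the result applies to the unmixed protein vial.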